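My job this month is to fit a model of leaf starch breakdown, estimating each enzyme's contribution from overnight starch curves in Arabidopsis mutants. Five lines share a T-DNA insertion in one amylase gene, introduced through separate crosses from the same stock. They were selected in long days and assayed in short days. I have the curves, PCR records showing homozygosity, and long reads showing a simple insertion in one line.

I should get long reads from the other four lines before fitting anything. My model would attribute every difference to the missing enzymes, yet separate crosses can fix different rearrangements beside one insertion. PCR and long-day selection could miss them, and the sequenced line speaks only for itself.

I will assemble each locus and scan several hundred kilobases each way for depth near 1.5 or 2 times the genome median, indicating heterozygous or homozygous duplication. Any affected genotype needs rebuilding with an independent amylase allele, or I risk fitting extra gene dosage as enzyme activity.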